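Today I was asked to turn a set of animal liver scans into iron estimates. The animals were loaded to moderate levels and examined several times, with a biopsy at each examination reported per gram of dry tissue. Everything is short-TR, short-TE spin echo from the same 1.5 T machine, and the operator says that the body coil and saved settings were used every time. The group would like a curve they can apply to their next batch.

My first thought is to normalize to muscle, as people usually do. But a denominator has scatter of its own, and I only gain if it cancels something larger. If this machine really held steady, there is hardly any scaling variation to remove. At short TR, with iron under about 34 mg/g, dividing could well make my answers noisier. So liver signal by itself is my starting point.

That makes stability the first thing to verify. I'll read the acquisition records for coil, gain, timing and image scaling. If the scale moved, raw numbers won't do, and I'll need a reference or relaxometry.

Next come the measurements. I'll pick a central slice, put a box of about 10 × 10 mm in smooth liver away from vessels and artifacts, and call its average S. I'll put an equal box in paraspinal muscle for comparison.

The curve is ln(iron) = a + b × S, with only the iron logged. Passing–Bablok will give me a first fit, b should come out negative, and exp(a + b × S) returns a concentration. Because animals recur, the full analysis needs a mixed model with a random effect for animal and a residual variance that depends on signal.

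Then I'll give liver/muscle the same treatment and look at residuals over the range the group cares about. Matching rank correlations would tell me little about precision. Unless the ratio cuts the error, it goes.

I trust the direction of this effect more than its size, as the evidence is slight. I'll therefore drop each animal entirely, predict its biopsies from the others, and plot the percentage discrepancies.

At handover, I'll ask for routine phantom scans and explain that patients, fibrosis and surface coils each need fresh validation. If they later want much heavier loading, I'll suggest a new calibration at TE 12 ms and TR 1200 ms with the ratio, where muscle may help a little.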